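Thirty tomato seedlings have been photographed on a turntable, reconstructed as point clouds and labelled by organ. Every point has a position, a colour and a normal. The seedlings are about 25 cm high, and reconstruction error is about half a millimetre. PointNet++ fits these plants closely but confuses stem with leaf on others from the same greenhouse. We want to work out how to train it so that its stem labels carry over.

Each position equals plant layout plus measurement error. Thirty layouts can be memorised, and imitating an error of 0.002 plant heights conceals none of them. Concealment should require displacements approaching organ size, leaving colour and normals as the dependable clues.

Therefore, at unit height, redraw every training coordinate on each load as x′ = x + σz, with z independent, standard normal and unclipped. Keep the original colours and normals. Search σ = 0, 0.02, 0.04, 0.08 and 0.12, going higher while scores improve. Shape-destroying values can add roughly 15 points of stem F1. This mechanism is unproven, so choose using clean validation plants.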